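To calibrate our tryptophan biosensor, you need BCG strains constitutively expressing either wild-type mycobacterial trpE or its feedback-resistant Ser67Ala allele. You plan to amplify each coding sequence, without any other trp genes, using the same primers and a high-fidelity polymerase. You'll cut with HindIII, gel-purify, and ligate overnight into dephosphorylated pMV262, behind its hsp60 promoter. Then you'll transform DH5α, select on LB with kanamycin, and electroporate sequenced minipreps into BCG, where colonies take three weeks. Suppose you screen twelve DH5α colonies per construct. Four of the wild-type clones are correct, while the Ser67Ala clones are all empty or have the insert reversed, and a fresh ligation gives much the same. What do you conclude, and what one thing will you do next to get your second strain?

With one restriction site, the insert should enter in either direction about equally often. Four correct wild-type clones out of twelve show that the procedure works. At that rate, missing in twelve mutant colonies would happen less than 1% of the time, and you have now missed twice.

Bad ends or failed ligation would not explain it, because reversed mutant inserts ligate successfully. Incomplete dephosphorylation explains the empty vectors, but not the orientation bias. A single codon change is also unlikely to make the DNA itself unstable. What distinguishes the missing clones is that they could express feedback-resistant TrpE.

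Passing a shuttle plasmid through DH5α treats that host as an indifferent carrier, but the hsp60 promoter is active in E. coli. In LB, plentiful tryptophan should restrain wild-type TrpE, while Ser67Ala would keep working. Leaving out its partner subunit does not guarantee inactivity, since TrpE can make anthranilate using ammonia. It could therefore drain chorismate needed for quinones and folate. That mechanism is a guess, but selection against expression is a strong inference.

Screening more colonies or forcing the orientation would leave that selection in place and favour broken alleles. Adding tryptophan would not restrain this enzyme, and an inducible promoter would spoil your matched constitutive pair. Nor does trouble in E. coli establish trouble in BCG, where the plasmid's copy number should be much lower and the enzyme has its natural pathway partners. Sending a ligation straight into BCG, though, means waiting three weeks for a few colonies of mixed orientation.

I conclude that the correct construct is very probably toxic in DH5α. I would electroporate the desalted ligation into Mycobacterium smegmatis, which gives colonies in three to five days, and use that as the cloning host to supply plasmid for BCG. Identify forward clones by junction PCR, and sequence the promoter and whole insert before transfer to exclude inactivating mutations. I expect this to work, though I am less sure of mycobacterial tolerance than of the diagnosis.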